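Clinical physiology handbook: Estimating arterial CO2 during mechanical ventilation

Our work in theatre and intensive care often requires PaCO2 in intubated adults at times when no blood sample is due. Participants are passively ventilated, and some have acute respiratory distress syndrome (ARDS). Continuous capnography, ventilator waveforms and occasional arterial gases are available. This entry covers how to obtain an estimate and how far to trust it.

Ordinary end-tidal readings fall short by roughly 6 mm Hg under anaesthesia and nearly twice that in ARDS. Hypercapnia widens the difference, making constant corrections unreliable. A long inspiratory hold followed by prolonged expiration removes the average difference altogether.

1. Check eligibility. The patient must be haemodynamically stable, make no efforts and tolerate a pause. The technique is unvalidated in severe ARDS, hypocapnia, unstable circulation and brain injury.
2. Note the ordinary end-tidal value and, where possible, sample arterial blood just before the hold. These provide undisturbed references.
3. Set 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, without altering oxygen. The resulting 4-second expiration allows slow, CO2-rich units to empty.
4. Hold end-inspiration for 10 seconds. This probably reopens collapsed units and brings mixed alveolar gas towards venous PCO2. Lengthening expiration alone appears insufficient. Inflation at 30 cm H2O for 10 seconds is a less established option.
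5. Release and read the end of the first exhalation. Inspect the plateau and flow trace, since efforts can falsely lower the value.
6. Return to the earlier settings. Do not average immediate repeats, because holds may have carry-over effects.
7. Report the reading uncorrected. Expect it to lie 1–2 mm Hg above PaCO2, even in non-severe ARDS, with a standard deviation around 3 and limits of about ±6.5 around that bias. Never model the baseline gap as fixed dead-space dilution, which can underpredict this breath by 5 mm Hg or more in ARDS.
8. Treat values above 48 as probable hypercapnia. Lower values cannot rule it out.
9. Validate locally, because the evidence is thin and, for ARDS, restricted to COVID-19. Compute the mean difference from PaCO2 ±1.96 standard deviations for both readings, allowing for repeats within patients. Expect better bias and scatter in ARDS. In routine anaesthesia only bias improves, so adding 5–6 to the ordinary value does about as well for typical gradients.

Use blood gases whenever PaCO2 must be tightly controlled.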